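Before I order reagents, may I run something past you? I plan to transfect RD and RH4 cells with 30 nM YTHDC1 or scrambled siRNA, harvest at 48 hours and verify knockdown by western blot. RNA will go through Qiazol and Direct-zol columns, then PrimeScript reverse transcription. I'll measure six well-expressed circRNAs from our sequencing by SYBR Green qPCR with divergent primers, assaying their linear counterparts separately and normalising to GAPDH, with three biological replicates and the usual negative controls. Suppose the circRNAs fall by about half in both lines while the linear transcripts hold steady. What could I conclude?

A pre-mRNA can become a circle or a linear transcript, and either can be exported, degraded or diluted by division. Whole-cell Qiazol lysis recovers both nuclear and cytoplasmic RNA, so altered export would not masquerade as loss. Column losses should match between treatments, as should any overcounting from reverse transcriptase travelling repeatedly around a circle.

Linear RNA could enter the circular signal through template switching or mispriming. However, that signal should track the linear transcripts, which hold steady, so it would tend to mask a decrease. It is very unlikely to halve six well-expressed targets. Melt curves, amplicon sequencing and RNase R resistance can confirm their identity. At the final calculation, GAPDH cancels from the circular-to-linear ratio.

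An off-target siRNA effect remains possible, since a scrambled control and western blot cannot exclude it. A second, independent siRNA is therefore worth adding to the order.

With knockdown verified, the result would support the conclusion that YTHDC1 helps maintain these six circRNAs in both lines, without a matching effect on their linear counterparts. Reduced back-splicing is the likeliest explanation, and linear RNA need not rise if circles are a minor product. Distinguishing production from stability would require nascent-RNA or decay measurements, and direct action would require binding evidence.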